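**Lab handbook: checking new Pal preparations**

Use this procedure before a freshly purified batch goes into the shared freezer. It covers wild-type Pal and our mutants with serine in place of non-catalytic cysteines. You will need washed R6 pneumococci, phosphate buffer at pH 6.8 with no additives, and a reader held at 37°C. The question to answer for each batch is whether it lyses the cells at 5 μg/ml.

With no reductant present, these mutants leave a suspension cloudy for an hour or more before lysing it rapidly, whereas wild type acts at once.

1. Start enzyme-free cells alongside each batch, because untreated cells also lose turbidity.
2. Record mutants for three hours. Stopping when wild type finishes could condemn a good preparation.
3. Log lag and maximal rate separately, since an endpoint hides the delay.
4. Count a drop well below the control as lysis, even if it comes late. Otherwise, write "no lysis within three hours at 5 μg/ml".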